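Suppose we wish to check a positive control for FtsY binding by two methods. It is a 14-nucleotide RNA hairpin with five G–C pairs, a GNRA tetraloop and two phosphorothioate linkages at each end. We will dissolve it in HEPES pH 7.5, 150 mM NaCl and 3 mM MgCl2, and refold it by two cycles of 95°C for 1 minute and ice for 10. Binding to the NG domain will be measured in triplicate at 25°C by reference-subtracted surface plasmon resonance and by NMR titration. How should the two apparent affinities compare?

Both methods will see the same RNA, buffer and temperature, so a disagreement would need something that changes the binding species between them.

The phosphorothioates could weaken the stem slightly, and they introduce a mixture of stereoisomers. However, they sit at the ends, away from the tetraloop, and five G–C pairs capped by a GNRA loop give a folding energy of very roughly 7 to 10 kcal/mol. They would have to remove most of that to unfold an appreciable fraction at 25°C, whereas the likely cost is around 1 kcal/mol. You may see some split or broadened terminal resonances. Any extra protein contact made by the sulfurs would be present in both measurements.

The higher concentration used for NMR could also favour a two-stranded duplex, which would remove the tetraloop. But that duplex gains no Watson–Crick pairs per strand and replaces two stable loops with a mismatched centre, while snap cooling favours the intramolecular fold. Even 20% duplex would shift the apparent affinity by only about a quarter, and the imino spectrum should reveal a substantial second form.

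I would expect the two apparent dissociation constants to agree within a factor of a few, with no particular bias from the phosphorothioates. An isolated tetraloop is likely to bind the NG domain weakly, so take both titrations far enough to show curvature, use steady-state SPR responses if exchange is fast, and fit the NMR data allowing for ligand depletion. If binding proves much tighter than the NMR sample concentration, NMR will give only an upper limit on the dissociation constant.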